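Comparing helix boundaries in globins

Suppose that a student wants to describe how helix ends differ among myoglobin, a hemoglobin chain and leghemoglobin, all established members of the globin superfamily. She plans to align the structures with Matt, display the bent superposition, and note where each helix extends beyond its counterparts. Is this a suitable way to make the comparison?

It is. Bending causes trouble when the resulting RMSD is used to decide whether domains are related, because it gives unrelated domains much closer fits as well. That decision calls for length and a single rigid fit of the matched residues.

Here, common ancestry is already settled, and the overlay serves only to show local similarities and differences. Letting fragments move brings corresponding helices together despite shifts in packing, making their ends easier to compare. The student should use the bent superposition as planned and record the boundaries helix by helix.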